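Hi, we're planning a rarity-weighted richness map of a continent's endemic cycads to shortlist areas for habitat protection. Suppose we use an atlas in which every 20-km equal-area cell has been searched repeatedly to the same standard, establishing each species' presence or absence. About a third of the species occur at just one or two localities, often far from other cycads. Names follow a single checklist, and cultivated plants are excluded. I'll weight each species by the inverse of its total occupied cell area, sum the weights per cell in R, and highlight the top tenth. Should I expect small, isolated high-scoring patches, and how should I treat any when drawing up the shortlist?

Your weighting gives every species the same total contribution, divided among the cells it occupies. Measuring area in cells, a species confined to one cell adds 1 there, a species in two adds 0.5 to each, and a species in a hundred adds 0.01. One narrow endemic can therefore outweigh dozens of widespread species. With a third of your species at one or two localities, often far from other cycads, the arithmetic will produce sharp peaks surrounded by low or zero scores.

On many maps such peaks would be suspect, because an intensively collected site can look unique when its neighbours have barely been visited. Your repeated, standardized searches establish absences as well as presences, which removes that explanation. A local synonym could masquerade as an endemic, or a garden specimen could create a remote occurrence, but the single checklist and the exclusion of cultivated plants deal with those. Nor will the map boundary make widespread species look rare, since these are continental endemics and you have their whole ranges.

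Grid placement has some effect, as a population straddling a boundary splits its weight between two cells. Each still scores as much as fifty species with hundred-cell ranges, so this should mainly reorder the leading cells. Isolation is also no reason to dismiss a site. Cycads generally disperse poorly and can persist in small pockets of habitat, and a single cell covers 400 square kilometres. Smoothing the map or imposing a minimum patch size would penalize the very places for which no substitute exists.

So yes, expect small, isolated high-scoring patches, with little risk that they are artefacts. Run the analysis as planned and shortlist those in the top tenth on the same footing as larger clusters, since some will hold the entire wild range of a species.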